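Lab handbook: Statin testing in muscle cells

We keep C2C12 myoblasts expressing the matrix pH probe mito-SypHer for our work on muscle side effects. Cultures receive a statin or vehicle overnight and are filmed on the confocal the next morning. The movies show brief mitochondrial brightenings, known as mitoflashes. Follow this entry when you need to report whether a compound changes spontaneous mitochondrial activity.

1. Load TMRM, trying 4–20 nM, and image it (561 nm) together with SypHer (488 nm) at 37°C, at least once per second. Flashes are pH responses to depolarizations, and depolarizations can continue without them.
2. Mark sudden, reversible TMRM losses exceeding baseline noise, counting each synchronous region once. Searching by flash would miss every event whose response failed.
3. Open SypHer at each mark. Confirm focus, since drift mimics dye loss, then score any rise above noise starting within one frame.
4. Report each cell's depolarizations per minute and its coupling (depolarizations with a flash divided by all depolarizations). The first reflects initiation and the second the pH response. Eventless cells have zero frequency and undefined coupling.
5. Gather about 60–200 depolarizations per condition over at least three experiments, so that no single culture decides the result.
6. Assess cell health, because early apoptotic stress lowers coupling.

Results differ between labs, so confirm that about 90% or more of depolarizations flash in untreated myoblasts, and that both probes give usable signals after treatment.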